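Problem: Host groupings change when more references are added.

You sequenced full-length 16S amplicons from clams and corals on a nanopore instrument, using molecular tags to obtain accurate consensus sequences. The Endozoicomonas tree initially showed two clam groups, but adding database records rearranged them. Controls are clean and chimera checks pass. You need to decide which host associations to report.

The tree may mix divergent 16S copies from the same organisms, which better read accuracy cannot fix. To check, add individual copies from complete genomes and see whether one strain lands in separate clades. If so, locate alignment blocks that consistently distinguish copies within strains. Sort your sequences and every database record by those blocks, exclude uncertain ones, and rebuild with a single type.

Instability can persist, with methods differing on roughly two-thirds of splits. Run Bayesian, parsimony, and maximum-likelihood analyses, and report only host groups that every method recovers.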